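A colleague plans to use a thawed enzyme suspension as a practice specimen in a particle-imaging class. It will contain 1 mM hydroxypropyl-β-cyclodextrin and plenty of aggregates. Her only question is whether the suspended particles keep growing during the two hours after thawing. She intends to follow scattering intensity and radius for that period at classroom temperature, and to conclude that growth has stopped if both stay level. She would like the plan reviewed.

The plan fits the question. A level trace after thawing causes trouble when someone takes it as evidence that protein survived the freezer. Aggregates can form before recording begins and then sit at a constant size, so the signal looks calm even when little soluble protein remains. Glutamate dehydrogenase frozen in phosphate can behave that way at this very cyclodextrin concentration. Someone choosing a protective additive would therefore need to centrifuge the sample and compare its supernatant with never-frozen material.

She, however, is asking only whether the suspended particles continue to grow, and scattering is well suited to following that. Whether freezing aggregated a small share of the enzyme or almost all of it, steady intensity and steady radii give her the same answer. A dose series with recovery measurements would supply information that she has no use for.

She should record from the first time point through the full two hours, as proposed. If both readings hold steady, she should conclude that there is no detectable growth over that period and use the suspension for the class.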